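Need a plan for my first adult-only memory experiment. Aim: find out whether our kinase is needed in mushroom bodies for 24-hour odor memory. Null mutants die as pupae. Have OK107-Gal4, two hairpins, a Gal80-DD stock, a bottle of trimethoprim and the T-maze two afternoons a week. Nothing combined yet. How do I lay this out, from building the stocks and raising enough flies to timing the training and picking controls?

Raise the flies on 1 mM trimethoprim at 18°C, then move newly eclosed adults to plain food at 25°C. The drug stabilizes Gal80-DD, but repression can be incomplete at 25°C, letting developmental damage mimic an adult memory defect. Allow four to five months.

1. Combine Gal80-DD with OK107 (chromosome four), allowing six to eight weeks.
2. Pilot with UAS-GFP, since cooling may not help every driver. Confirm dark mushroom bodies and time induction after withdrawal. GFP and eclosion rates can miss leak, so also check day-1 climbing and lobe anatomy with each hairpin. If repression fails, use Gal80ts.
3. Cross to each hairpin in staggered bottles, allowing three weeks. Budget 1,600 flies per group for eight reciprocal odor pairs.
4. Withdraw for about five days, guided by the pilot.
5. Book consecutive afternoons. Give five to ten training cycles spaced 15 minutes apart, then test 24 hours later.
6. Compare identically reared knockdown, driver-only and hairpin-only adults, on and off drug (on-drug flies may still leak). Check odor and shock avoidance, immediate memory and lobe anatomy.

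Trust a deficit that both hairpins reproduce.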